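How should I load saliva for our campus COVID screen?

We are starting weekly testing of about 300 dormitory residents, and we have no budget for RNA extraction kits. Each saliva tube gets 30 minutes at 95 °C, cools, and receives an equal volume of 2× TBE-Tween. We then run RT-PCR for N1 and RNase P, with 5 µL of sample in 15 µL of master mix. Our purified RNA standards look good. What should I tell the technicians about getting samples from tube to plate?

Best answer: Tell them to finish mixing when the buffer goes in, stand the tubes upright for at least five minutes, and pipette only the upper liquid. The usual last-second vortex lifts particles that probably inhibit the reaction, raising Ct values and sometimes turning positives negative. If the sediment gets stirred, wait again.

Even settled samples can lose N1 while RNase P amplifies normally, so swab anyone with a suspicious negative. Results vary between labs, so first spike individual negative salivas with inactivated virus and compare detection with mixed and settled loading.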